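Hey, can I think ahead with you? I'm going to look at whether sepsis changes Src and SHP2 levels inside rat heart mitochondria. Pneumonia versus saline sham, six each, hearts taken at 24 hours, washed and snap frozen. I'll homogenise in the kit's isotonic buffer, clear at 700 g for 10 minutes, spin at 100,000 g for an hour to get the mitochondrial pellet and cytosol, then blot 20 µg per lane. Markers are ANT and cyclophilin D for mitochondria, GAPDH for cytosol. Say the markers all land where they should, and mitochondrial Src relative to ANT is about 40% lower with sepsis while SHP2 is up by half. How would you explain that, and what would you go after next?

Differential centrifugation separates particles by how readily they sediment. The 700 g spin removes nuclei and debris, and mitochondria would then pellet at around 10,000 g. Going straight to 100,000 g for an hour also brings down sarcolemma, caveolae, endosomes and sarcoplasmic reticulum, so your pellet is essentially total membranes.

Could the Src and SHP2 be coming from those? Very easily. Src is myristoylated and sits mainly on plasma and endosomal membranes, so that pool could outweigh the mitochondrial one. SHP2 is largely cytosolic but gets recruited to membrane receptors and adaptors during inflammatory signalling. Sepsis could alter both, so the sham comparison won't cancel this out. Your markers would still look perfect, because ANT and cyclophilin D show that mitochondria are present, and GAPDH only reports cytosolic carryover.

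I'd read your result as less Src and more SHP2 in the membrane pellet relative to ANT, with their location unresolved. It could happen with no change inside mitochondria.

Before pursuing mechanism, I'd change the preparation. Use fresh hearts, since freezing damages mitochondrial membranes, pellet at about 10,000 g, wash, and purify on Percoll. Blot for Na/K-ATPase, caveolin-3 and SERCA2, with whole homogenate alongside. Then run proteinase K with and without detergent, checking that TOM20 disappears while an intermembrane-space protein and cyclophilin D stay protected until detergent is added. If the changes persist in the protected pool, go after respiratory-chain tyrosine phosphorylation and respiration.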